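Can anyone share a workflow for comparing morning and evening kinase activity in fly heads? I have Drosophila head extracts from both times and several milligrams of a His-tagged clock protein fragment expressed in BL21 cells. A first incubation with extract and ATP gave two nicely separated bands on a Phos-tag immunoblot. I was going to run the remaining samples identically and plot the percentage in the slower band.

Best answer: Find out how much of that band was there before you added extract. E. coli can phosphorylate foreign proteins, including ones with no kinase domain. Phos-tag retards them regardless of where the phosphate came from, so your plot could exaggerate activity while understating the fold change across the day. Support for this comes from very limited evidence, so check every preparation.

1. Run the fragment, with and without phosphatase treatment, on Phos-tag and normal SDS gels. A slow band seen only with Phos-tag and weakened by treatment indicates preexisting phosphate. If there is none, go to step 6.
2. Consider whether your kinase needs a priming phosphate, as some clock kinases do. If so, leave the fragment untreated and go to step 6, where you will still measure the baseline.
3. Add alkaline phosphatase without a His tag in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Try six hours at 37 °C, using a pilot to find the dose and time beyond which the band fades no further. Include a mock tube and watch for precipitation or breakdown.
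4. Repurify on Ni-NTA, since lingering phosphatase would undo the reaction. Dialyze into a kinase-compatible buffer that omits phosphate and EDTA.
5. Inspect the product on Phos-tag for residual shift, then aliquot it.
6. Use the same batch throughout. Start with 2 µg fragment, 30 µg extract protein and 50 µM ATP for three hours at room temperature. Include a no-extract tube and, most importantly, complete reactions stopped at time zero.
7. Run morning and evening samples together. Compute f = slow/(slow + fast), and plot f(end) − f(zero). A hypothetical move from 0.10 to 0.45 would be 35 percentage points.
8. Verify loading on a normal gel and make sure phosphatase removes the newly gained shift.

Your plot will then show the net effect of all the kinases and phosphatases in each extract.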